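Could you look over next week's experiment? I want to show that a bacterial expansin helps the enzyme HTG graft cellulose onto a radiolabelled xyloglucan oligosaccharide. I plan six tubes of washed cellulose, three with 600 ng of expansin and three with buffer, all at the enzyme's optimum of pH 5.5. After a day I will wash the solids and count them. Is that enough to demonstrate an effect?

Those tubes will probably look alike even with active expansin, because its stimulation nearly disappears at HTG's optimum. Move to pH 4.5, where it should be strongest. Since the supporting evidence is limited, also run both treatments at 5.5, 6 and 6.8, expecting moderate gains at the last two. Subtract inactive-HTG blanks, divide expansin counts by buffer counts, and keep the pH with the highest repeatable ratio and signal well above background. Put 0.33 mg/ml bovine serum albumin in every tube. Real stimulation survives excess albumin, whereas a nonspecific protein effect should be masked.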